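Two microlitres is reportedly all that a rapid Nanopore library preparation tolerates of one kit's DNA eluate. Add more to reach the recommended mass, and the library can worsen, possibly because azide in the buffer inhibits the reaction.

Veterinary laboratories see something similar when testing sheep nasal swabs for mycoplasma by PCR. Undiluted extracts can miss carriers that diluted ones reveal, with background DNA a possible culprit. Each sample delivers its own inhibitor.

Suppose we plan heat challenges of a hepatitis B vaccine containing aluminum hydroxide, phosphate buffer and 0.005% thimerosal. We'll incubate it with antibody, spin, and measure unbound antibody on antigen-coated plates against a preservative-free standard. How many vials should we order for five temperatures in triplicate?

Fifteen assumes that the standard can represent a liquid with an extra ingredient, though extras can stifle detection. Thimerosal would travel into our wells as the buffer travels with the DNA. With poliovirus-like particles, it can lower the maximum signal and change the slope, apparently affecting coating antigen or antibody. For hepatitis B that is only a suspicion, but fainter wells here would exaggerate surviving antigen.

So order eighteen, plus material for a pilot comparing unheated curves with and without thimerosal. Only if those coincide is a common standard reasonable. Otherwise, the three extra vials, kept at 4 °C with their preservative, become your references. Dilute them alongside the heated vials, use their plateaus and slope, and calculate 100 × reference EC50/sample EC50.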